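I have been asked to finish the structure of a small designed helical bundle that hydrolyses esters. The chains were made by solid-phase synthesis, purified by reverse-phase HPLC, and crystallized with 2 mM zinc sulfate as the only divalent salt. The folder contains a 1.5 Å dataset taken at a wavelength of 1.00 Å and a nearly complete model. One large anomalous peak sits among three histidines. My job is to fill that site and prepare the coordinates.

Is there any way for another element to be sitting here? That happens when a protein picks up metal in its expression host and keeps it through chelation. Retained manganese can then pass for zinc, because it refines tolerably and also scatters anomalously near 1 Å. For such a sample I would want a fluorescence spectrum and datasets on either side of the zinc edge.

These chains were assembled on resin, however, and have never been inside a cell. There was no host to load the site, and zinc is the only candidate they have been offered in quantity. I can assign it without more beam time.

I will put zinc on the peak, use its scattering factors for 1.00 Å, and restrain the bonds to histidine loosely near 2.0 Å. After adding any solvent ligand, I will check that the ion's B-factor resembles those of the coordinating nitrogens and free its occupancy if it runs high. Once the difference map is flat there, the coordinates can go out.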